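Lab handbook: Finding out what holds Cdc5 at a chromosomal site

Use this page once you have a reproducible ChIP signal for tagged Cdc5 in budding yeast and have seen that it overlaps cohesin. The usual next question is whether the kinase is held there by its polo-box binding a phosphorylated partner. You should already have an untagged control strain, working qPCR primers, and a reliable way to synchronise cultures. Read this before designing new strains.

Use the cleft allele W517F/V518A/L530A as your main docking mutant, and never rely on H641A/K643M alone. The latter changes just the phosphate pincer. Despite its severe defect in vitro, expect it to lose only about a third to a half of the signal at cohesin, where recruitment is almost entirely due to docking.

1. **Build the cleft mutant first.** Altering the peptide-binding cleft, including W517, is what brings recruitment close to background. W517F/H641A/K643M is a suitable second allele. Label pincer-only strains as partial loss of function so that nobody overinterprets a mild phenotype.

2. **Put the tagged allele under its own promoter, and include repressible wild-type CDC5.** The native promoter keeps expression realistic. The extra copy is needed because W517F/V518A/L530A cannot keep a culture growing.

3. **Arrest in G1, repress for about 30 minutes, then release into a G2/M arrest.** Keep repressing throughout so that the mutant is assayed without fresh wild-type protein.

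4. **Amplify several arm cohesin sites.** Centromeres are less informative because they hold little Cdc5 in proportion to their cohesin.

5. **Report (mutant − untagged)/(wild type − untagged) for each site.** Use ChIP/input values. Subtracting the untagged value prevents background from being counted as retained kinase.

6. **Run a western blot.** Mutant and wild-type levels must match, or reduced signal could just reflect less protein. Remember that these hydrophobic substitutions may also affect folding.

7. **Mutate the partner's candidate priming serines and threonines to alanine in groups.** This tests phosphorylation dependence with the kinase intact. Look beyond Cdk motifs, which are dispensable for recruitment by Scc1. Its effective group is serines 183, 194, 195, 219 and 220. Confirm that the partner stays on chromosomes, since losing it would also remove Cdc5.

The proportions above are rough and apply to Cdc5 at cohesin. For any other partner, try both allele classes in cells. Some signal, notably near telomeres, survives even cleft disruption and may reflect a different route.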